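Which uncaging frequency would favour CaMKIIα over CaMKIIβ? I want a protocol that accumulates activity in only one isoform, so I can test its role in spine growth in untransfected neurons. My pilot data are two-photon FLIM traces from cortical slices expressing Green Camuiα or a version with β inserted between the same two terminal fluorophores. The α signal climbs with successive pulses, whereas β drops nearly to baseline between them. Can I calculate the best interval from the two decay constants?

Your β sensor inherited tags at both ends from an α design. That arrangement preserves α holoenzymes but appears to leave much of β in smaller species. Since activity accumulates through phosphorylation between neighbours, a poorly assembled sensor could reset between pulses while native β keeps accumulating. Your protocol would then have no selectivity in untransfected neurons, however you normalized the traces.

The defect is known from cell-line lysate, and endogenous subunits might partly rescue it in slices, so test your constructs before choosing an interval.

1. Start with the most informative check, fluorescence-detection size-exclusion chromatography. Transfect separate HEK293 dishes with each sensor and a singly tagged reference for each isoform. After two days, sonicate in buffered saline and ultracentrifuge. Load the supernatant onto Superose 6, exciting at 475 nm and reading at 507 nm. Integrate the peak near the reference and any later peaks, which represent smaller species. Rule out proteolysis with a denaturing gel.

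2. Confirm by fluorescence correlation spectroscopy of the lysates, including a monomer control. Measure the lateral and axial focal radii, w and z, with beads. Obtain the diffusion time T from G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], then use D = w²/(8T) for two-photon excitation. Holoenzymes diffuse at roughly 10 µm²/s and truncated monomers at roughly 60, although your controls take precedence and a single D can mask mixtures. Titrate in coexpressed untagged subunits to test coassembly.

3. Image mutants. Loss of calmodulin binding should silence each sensor, and loss of the autophosphorylation site should shorten its decay, by about tenfold for α. Be suspicious if β already resembles its T287A mutant.

4. Repair abnormal assembly with new linkers, different tag positions or untagged subunits. Then size and image again, calibrating amplitudes for each design.

If validated sensors still differ, try intervals between their decay times and confirm selective buildup directly. Until then, report a sensor difference that assembly might explain.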